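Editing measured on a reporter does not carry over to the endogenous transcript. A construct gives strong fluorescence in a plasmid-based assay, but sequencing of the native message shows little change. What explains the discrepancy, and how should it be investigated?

Most likely, the reporter overstates editing. It is abundant, accessible and delivered to the same cells as the editor, and modest editing can give bright fluorescence. An overexpressed hyperactive deaminase can also restore a stop-codon reporter without any guide. Endogenous measurements include untransfected cells too.

Sort editor-positive cells at 48 to 72 hours and sequence both transcripts from the same DNase-treated RNA, using transcript-specific primers and no-guide and no-RT controls.

If the reporter is edited nearly as well without the guide, compare less active deaminase variants before using it to rank guides. If both transcripts show little editing, fluorescence exaggerated the activity, so optimise the guide and editor. If sorting restores endogenous editing, improve delivery. If only the reporter is well edited and this needs the guide, suspect native structure or bound proteins. Confirm that the guide matches the expressed isoform, then tile guides with different lengths and mismatch positions, screening directly on the native message. Should that fail, switch editor localisation or try another editing system.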